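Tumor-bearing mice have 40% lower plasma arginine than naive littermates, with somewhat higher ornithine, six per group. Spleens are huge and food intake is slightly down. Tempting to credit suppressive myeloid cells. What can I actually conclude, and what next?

You can conclude that tumor bearing is associated with lower measured plasma arginine, assuming the individual values separate convincingly. Higher ornithine fits increased arginase activity, but doesn't identify the source. Big spleens suggest myeloid expansion or extramedullary hematopoiesis, and don't establish suppression.

Myeloid arginase is a reasonable leading hypothesis, but first exclude conversion in the tube. How long did the blood wait before spinning? Mouse blood can lose much of its arginine to ornithine even on ice after a clean draw. Extra arginase from myeloid cells, injured liver or hemolysis could make equal delays affect your tumor group more. Look for individual samples with very low arginine, high ornithine and a roughly preserved sum. Then split fresh bleeds from both groups, spinning one portion cold immediately with the arginase inhibitor nor-NOHA and quick-freezing the plasma, and handling the other as before. If the gap disappears in the protected portions, it was largely an artifact. Use fresh collections in that case, since losses are too uneven to correct.

The other main candidates are consumption by the tumor, arginase leaking from injured liver, and reduced supply from lower intake or impaired citrulline production. Start with your existing amino acid data. A broad fall in essential amino acids points toward nutrition or wasting, while low citrulline suggests reduced intestinal supply. Measure ALT and arginase activity in leftover plasma, though normal values won't rule out conversion in the tube. Plot arginine against tumor burden and spleen weight, remembering that those two will track together. Slightly lower intake is unlikely to explain everything, but include a pair-fed group next time and bleed everyone after the same short fast, spinning each tube as it is drawn.

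If the drop holds, stain spleen and tumor for Arg1 alongside CD11b, Ly6G, Ly6C and F4/80. Don't skip the tumor, where macrophages often express far more Arg1 than splenic cells do. Then test whether sorted cells suppress T cell proliferation, and whether nor-NOHA or extra arginine rescues it. Use near-physiological arginine, since standard RPMI contains about 1 mM and can mask depletion.

The strongest causal test is myeloid Arg1 deletion, for example with LysM-Cre, asking whether plasma arginine recovers at matched tumor size. An arginase inhibitor is quicker but cannot identify the cell type, and anti-Ly6G depletion is often incomplete and misses macrophages. For now, I'd write "consistent with increased arginase activity, in vivo or after collection."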